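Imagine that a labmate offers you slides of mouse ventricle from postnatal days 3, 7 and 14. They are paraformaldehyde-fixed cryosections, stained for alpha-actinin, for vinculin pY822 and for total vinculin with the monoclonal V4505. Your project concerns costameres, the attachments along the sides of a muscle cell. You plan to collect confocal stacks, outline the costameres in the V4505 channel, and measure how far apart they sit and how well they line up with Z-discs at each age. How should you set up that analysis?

Images like these arise when antibodies bind whatever epitopes they can reach in fixed tissue, so each channel is a map of one antibody's binding. Two antibodies against the same protein can give different maps. In developing mouse heart, the pY822 antibody mainly labels dots in the cytoplasm, whereas total-vinculin monoclonals label adhesions. Anyone who measured phosphorylation inside a V4505 outline would throw away much of the specific signal.

Now look at what you are measuring. You want the positions of costameres, and the phospho-channel enters none of your calculations. V4505 locates costameres well, so the ordinary approach is the right one.

First, check your single-stain controls for bleed-through, and use a no-primary section to establish background. You don't want actinin fluorescence leaking into the vinculin channel and making the alignment look better than it is.

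Second, choose cardiomyocytes cut along their length, because an oblique view distorts spacing. Collect thin stacks through their lateral borders without saturating the detector.

Third, threshold the V4505 channel by the same rule at every age. Keep the objects along the sides of each cell, leaving out the junctions at its ends.

Fourth, draw a line along each lateral border and plot vinculin intensity against distance. The mean spacing is the distance from the first peak to the last, divided by one less than the number of peaks.

Fifth, draw a parallel line just inside the cell in the actinin channel. For each vinculin peak, record the lengthwise offset to the nearest actinin peak. Smaller offsets mean closer alignment with Z-discs.

Finally, average the spacings and offsets within each heart, and compare ages with animals as your replicates. Go ahead and build your outlines from V4505, just as you intended.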